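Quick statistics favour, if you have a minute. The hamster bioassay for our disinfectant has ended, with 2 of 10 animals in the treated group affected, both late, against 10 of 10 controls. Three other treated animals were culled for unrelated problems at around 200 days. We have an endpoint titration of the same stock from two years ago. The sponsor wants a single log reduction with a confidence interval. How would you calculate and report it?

I'd estimate the residual dose from the attack rate, subtract it from the challenge titre on the log scale, and use 2 of 7 as the main analysis. Your positives came late, so animals culled at 200 days can't safely count as negative. Test their brains for PrPres if you can, and count any positives as infected.

- Refit the raw titration data with a single-hit model (binomial, complementary log-log link, natural log dose as an offset) to get the log ID50 per challenge and its standard error.
- Calculate the residual dose in ID50 as -ln(1 - p)/0.693, where p is the proportion infected. For 2 of 7, that is 0.49 ID50, or -0.3 log.
- Convert the exact 95% limits for p (3.7% to 71%) the same way, giving -1.27 to +0.25 log.
- Subtract from the challenge titre, allowing for any dilution after treatment. An illustrative challenge of 6.0 log ID50 gives a reduction of 6.3 log, with an interval of about 5.7 to 7.3.
- That interval omits titration error, so for the final one, fit both datasets together with a treatment term and take its profile likelihood interval, converted to log10.

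As sensitivity analyses, 2 of 10 adds about 0.2 log to the reduction, while 5 of 10 takes off about 0.3.

The old titration is usable if route, volume and format match (wires need a wire titration), and your controls' incubation times fit its curve. If they don't fit, estimate the challenge from those times and say so. I wouldn't use the two late incubation times for the residual dose, as that relationship is unreliable near the endpoint.

You could report: "The estimated reduction was X log10 (95% CI Y to Z), based on a historical titration and a single-hit model. Disease occurred in 2 of 7 evaluable treated animals and 10 of 10 controls, with three intercurrent culls excluded. Inactivation was incomplete."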